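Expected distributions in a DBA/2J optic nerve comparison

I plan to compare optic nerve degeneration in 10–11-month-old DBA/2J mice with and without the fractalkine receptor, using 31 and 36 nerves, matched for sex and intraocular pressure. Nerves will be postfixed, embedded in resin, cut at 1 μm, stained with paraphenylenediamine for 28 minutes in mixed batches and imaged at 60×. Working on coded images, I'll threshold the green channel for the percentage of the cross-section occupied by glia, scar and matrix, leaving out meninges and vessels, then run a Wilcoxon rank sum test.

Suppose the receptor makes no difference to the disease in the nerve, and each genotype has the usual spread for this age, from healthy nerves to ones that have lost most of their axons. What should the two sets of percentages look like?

I'm picturing what the threshold sees across this range of disease. Paraphenylenediamine darkens myelin, so a healthy nerve is packed with dark rings separated by thin glial partitions. As axons disappear, pale glial processes and scar take their place. The percentage should therefore be low in healthy nerves and several times higher in badly damaged ones.

My main hesitation is that this area is only a proxy for axon damage. Early gliosis can precede loss, while shrinkage and lingering myelin debris can make loss look smaller. To change the genotype comparison, though, the relationship between axon loss and scar would have to differ between genotypes. A microglial receptor could conceivably do that, but I'm supposing it has no effect on disease in the nerve, which includes the glial response. The proxy's imperfections then apply equally to both groups, and they should be modest beside the contrast between an intact nerve and a mostly scarred one.

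Staining intensity could also move the threshold. With a fixed staining time and mixed batches, however, that should add some scatter without favouring either genotype.

So I expect two broad, heavily overlapping sets of percentages with similar medians and ranges. As a rough estimate, healthy nerves might sit around 5–20%, moderately damaged ones around 20–40%, and severe ones around 40–70% or more, with the exact values depending on my threshold. None should read zero, since normal nerves contain glia. Each set will probably have a low cluster and a long upper tail, possibly with a second cluster of severe nerves, because DBA/2J eyes degenerate so unevenly. With 31 and 36 nerves, the medians may differ somewhat by chance, but the Wilcoxon test should be nonsignificant about 95% of the time at the usual threshold.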